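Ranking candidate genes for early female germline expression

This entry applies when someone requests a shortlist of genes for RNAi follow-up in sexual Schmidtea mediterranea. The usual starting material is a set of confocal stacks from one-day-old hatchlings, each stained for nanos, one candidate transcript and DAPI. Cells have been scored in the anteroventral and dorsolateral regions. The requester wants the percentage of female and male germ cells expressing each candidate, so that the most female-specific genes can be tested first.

Establish which cells are germ cells before ranking anything. Expect about three in five anteroventral nanos cells to lack piwi-1. These are probably somatic, and they enlarge the female denominator roughly 2.5-fold, while the male denominator stays correct. A gene confined to them could appear in 60% of supposed female germ cells and outrank a gene confined to the true ones, which would reach only 40%.

1. **Restain with nanos, piwi-1 and the candidate in separate channels, plus DAPI.** Germ cells are defined by the first two together, because piwi-1 is also present in neoblasts.
2. **Validate piwi-1 detection.** Look for clear neoblasts at the scoring depth and signal in nearly every dorsolateral nanos cell. A faint stain would remove real germ cells from the analysis.
3. **Identify germ cells with the candidate channel hidden.** Leave out the eyes, assess each marker independently, and require both around one nucleus in individual sections. Projections can merge adjacent cells.
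4. **Calculate percentages for each region and animal.** Divide triple-positive cells by all cells positive for nanos and piwi-1, then multiply by 100. Summarize across animals, since they are the replicates.
5. **Score the candidate in nanos-only cells separately.** This reveals genes that look female-specific because they label the probable somatic population.
6. **Reserve klf4l for defining subsets.** It labels almost all male germ cells but only slightly more than half of female ones, so selecting on it would bias the comparison.
7. **Rank genes using the new percentages.** Multiplying an old female total by 0.4 estimates germ cell number, but cannot tell you which cells expressed the candidate.

The expected proportions have not been widely confirmed, so record the piwi-1-positive share in every batch. Do not assume that they hold at other ages. In juveniles and adults, also use anatomical position, because yolk progenitors express nanos, piwi-1 and klf4l.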